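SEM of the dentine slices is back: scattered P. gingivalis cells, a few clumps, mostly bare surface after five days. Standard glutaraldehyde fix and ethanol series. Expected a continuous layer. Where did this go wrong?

My best bet is that the biofilm never became continuous. P. gingivalis alone often colonises patchily, and standard fixation rarely strips a well attached layer completely. I would consider these causes in order:

1. Attachment was weak. W83 and W50 form poor biofilms, so use a fimbriated strain such as ATCC 33277. Coat the dentine with sterile clarified saliva for two hours, seed from an actively growing culture, and leave it undisturbed for 48 hours. Try OD600 0.01 alongside your current density before adding more cells. Heavy inocula can reduce P. gingivalis biofilm formation on plastic, though dentine may behave differently.
2. Growth stalled. Reduce both slices and medium overnight, and use BHI or TSB with yeast extract, 5 µg/mL haemin and 1 µg/mL menadione. After attachment, replace half every one to two days and allow seven to ten days. Rinse out any storage disinfectant, and neutralise hypochlorite with thiosulphate if you used it.
3. The layer lifted during processing. Dip once in buffer, fix in 2.5% glutaraldehyde overnight at 4°C, and keep the surface wet through every exchange. Finish with HMDS or critical point drying, because air drying from ethanol encourages cracking and peeling.

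Look at your existing images first, as torn edges and remnants of thick sheets suggest loss. Then grow parallel slices, image one by confocal with SYTO 9 before rinsing, and process its partner for SEM. Good coverage only on the first points to handling. If both are sparse, turbid broth suggests poor attachment and clear broth suggests poor growth. Notch the underside so that you always mount the colonised face.

If coverage remains patchy and your question allows a mixed biofilm, precolonise with Streptococcus gordonii for 24 hours.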